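A protein that can't get to its job looks just like one that can't do it. Take DAAM1, which helps assemble actin filaments. Try pulling it to the cell membrane with a chemical tether and it hardly budges, probably because the filaments hang on to it. Dissolve them temporarily, and it arrives and promotes assembly there during recovery.

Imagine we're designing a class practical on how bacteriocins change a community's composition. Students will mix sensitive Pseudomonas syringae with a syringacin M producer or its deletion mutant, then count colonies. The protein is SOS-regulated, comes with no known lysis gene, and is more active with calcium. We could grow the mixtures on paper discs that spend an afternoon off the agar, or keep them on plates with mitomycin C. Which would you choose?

Ask how each plan gets the protein from source to target, because turning up synthesis won't clear an obstructed route. For DAAM1, read syringacin M, and for the restraining filaments, read, probably, the intact producer cell. Mitomycin C gives plenty of transcript and no suppression. Our students would go home believing that the bacteriocin changes nothing.

Choose the discs, because drying them releases the protein. That's a particular fact about this system, known from one strain pair. And whereas actin disruption is reversible, drying kills most producers, so the mutant mixtures must be dried too. Have the class grow both mixtures for 16 hours at 28°C on overlays containing 1 mM calcium chloride. They should dry the discs for four hours at about 33% humidity, leaving a set undried. Then they put them, unrinsed, on fresh plates, let the survivors regrow until hour 48, and compare the sensitive strain's numbers in the two mixtures.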